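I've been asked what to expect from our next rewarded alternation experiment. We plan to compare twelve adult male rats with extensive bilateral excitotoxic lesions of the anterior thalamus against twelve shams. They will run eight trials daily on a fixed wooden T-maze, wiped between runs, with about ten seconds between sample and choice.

We're disabling one component and scoring an outcome that can be reached in several ways. Could the loss go unseen? That requires the surviving ways to be good enough to carry the task. After partial chemogenetic silencing they probably often are: a rat can tell stationary arms apart by sight or touch, and its deficit may show only when the maze is rotated between runs.

Our rats, though, will have large, permanent lesions. These usually impair even standard alternation, with every cue available, so whatever survives is evidently insufficient.

I'll predict that shams alternate well and lesioned rats score clearly lower. We can use the fixed maze as planned, confirm the lesions histologically, and compare percentage correct between groups.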